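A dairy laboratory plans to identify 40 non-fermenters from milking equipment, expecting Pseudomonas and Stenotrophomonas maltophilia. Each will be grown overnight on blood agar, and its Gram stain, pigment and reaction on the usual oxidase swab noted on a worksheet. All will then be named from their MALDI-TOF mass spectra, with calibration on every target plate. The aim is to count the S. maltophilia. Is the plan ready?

A single commercial reagent is being applied to a borderline organism, and in such cases the result can follow the supplier. Oxidase products do disagree on S. maltophilia. Where software builds that reading into its code, as MicroScan's does, one positive can produce the name of a different non-fermenter and lower the count.

The error needs a route from the swab to the name, and this plan has none. Mass spectra are matched to a library without an oxidase entry, and every isolate is analysed whatever its worksheet says. The laboratory should run the plan as written, with its usual swabs, and count the identifications that meet the instrument's normal score threshold.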